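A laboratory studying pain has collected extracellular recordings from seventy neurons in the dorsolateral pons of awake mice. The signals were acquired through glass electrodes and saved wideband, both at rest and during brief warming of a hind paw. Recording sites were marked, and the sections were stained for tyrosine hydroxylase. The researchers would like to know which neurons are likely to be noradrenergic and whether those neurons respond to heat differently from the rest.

A spike's timing reflects both its overall pace and its shape. Let its first phase last t. In an ordinary biphasic spike, the phases lengthen together, placing the trough near 1.5t. A noradrenergic-type spike adds a delay L, placing it near 1.5t + L.

A late trough can thus come from a large t or a large L, and a width cutoff confuses them. Dividing by t gives 1.5 + L/t, which stays near 1.5 for ordinary spikes however slow they are. The delay needs no notch, and demanding one could discard most of the cells sought. The procedure follows from this.

1. Filter every recording at 0.3–3 kHz and average each neuron's spikes, because filtering changes shape.

2. Turn the main peak upward and define onset consistently. Measure D2 from onset to the baseline crossing after the peak, and D3 from onset to the next trough. Confirm that ordinary spikes give D3/D2 near 1.5, as a check on these landmarks.

3. Plot D3 against D2. Ordinary spikes should form a tight line, with delayed troughs above it.

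4. Make a histogram of D3/D2, and treat values above about 1.7 as candidates. This figure rests on limited rat evidence, so reset it to the gap in the mouse data with the heat responses hidden. If no gap appears, leave the cells undivided.

5. Accept candidates as putative noradrenergic only if their sites lie among tyrosine hydroxylase-positive neurons, because other cells can share this shape. Put all remaining cells in the comparison group.

6. Recalculate the ratios at rest and during warming, since faster firing may raise them slightly. Regular waking discharge near 1 Hz, with an interval coefficient of variation of at most 0.5, adds support.

7. Compare heat responses between groups, then repeat with borderline cells switched. Wherever identity must be certain, use juxtacellular labeling in further recordings.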